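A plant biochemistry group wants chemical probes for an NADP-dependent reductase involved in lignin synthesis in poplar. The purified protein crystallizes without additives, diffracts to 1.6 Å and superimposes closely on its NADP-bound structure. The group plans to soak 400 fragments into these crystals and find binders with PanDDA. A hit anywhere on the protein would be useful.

**Which crystals should the group screen?**

They should screen crystals grown with saturating NADP, without substrates or inhibitors. PanDDA flags departures from the average density across crystals. Without cofactor, its binding loops may vary between crystals and bury real hits under false events. Neither sharp diffraction nor a matching fold excludes this.

**If any site is welcome, why fill a pocket?**

An empty pocket can cost the readability of the whole screen, and ligands for a common cofactor's site are likely to be unselective anyway. Apo crystals make sense if that pocket is the target or a pilot shows a clean background.

**How should they prepare and test the crystals?**

They should add NADP before setting drops, aiming for L/(L + Kd) above 0.95, where L is free cofactor in the drop and Kd is its dissociation constant. If a mock soak weakens cofactor density, the soaks need NADP too. Evidence for the benefit is limited, so they should first analyze about 40 solvent-only crystals and some fragment soaks, checking for events that recur on the same loops.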